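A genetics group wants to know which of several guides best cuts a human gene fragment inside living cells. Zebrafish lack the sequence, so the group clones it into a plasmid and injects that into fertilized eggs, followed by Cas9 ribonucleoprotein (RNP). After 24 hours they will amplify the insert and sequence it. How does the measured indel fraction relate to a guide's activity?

Most people would lyse whole embryos and take the indel fraction at face value. Consider, though, which molecules enter that PCR.

Let N amplifiable plasmids be nuclear and C cytoplasmic. Cutting and repair occur mainly in nuclei, so assume that a fraction e of the nuclear copies is edited and none of the others are. Then:

observed editing = eN/(N + C) = f × e,

where f is the nuclear share. A small f pushes even strong editing below what Sanger sequencing detects. Because f is unknown, we cannot divide it out, and rinsing embryos leaves C untouched. We must remove C physically.

Homogenize dechorionated embryos in ice-cold buffer and spin at 10,000 × g for 8 minutes. Resuspend the pellet in 200 µL, underlay with 200 µL of 1 M sucrose in PBS, and spin at 5,000 × g for 8 minutes at 4°C. Repeat the cushion, then extract the pellet's DNA. To raise e itself, inject about 3 fmol of RNP, double the genomic dose.

The assumption has had little direct testing. If it holds, the first supernatant should show less editing than the nuclei.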